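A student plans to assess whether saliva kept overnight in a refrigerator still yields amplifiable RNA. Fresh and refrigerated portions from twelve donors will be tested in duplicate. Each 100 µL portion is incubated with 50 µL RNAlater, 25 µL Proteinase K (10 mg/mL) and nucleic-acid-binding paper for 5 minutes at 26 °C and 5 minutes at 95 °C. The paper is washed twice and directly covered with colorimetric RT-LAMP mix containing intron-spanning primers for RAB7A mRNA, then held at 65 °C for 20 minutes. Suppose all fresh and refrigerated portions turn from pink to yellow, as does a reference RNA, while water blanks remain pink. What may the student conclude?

It helps to follow the RAB7A message from the mouth to the colour change. Overnight, free RNA is exposed to salivary nucleases, while RNA inside shed cells and vesicles is better protected. Protease and heat release what remains, some binds to the paper, and the rest is discarded. LAMP then amplifies a short region until the colour saturates. A refrigerated portion could therefore lose most of its RNA, perhaps ninety per cent, and still turn yellow. That matters for a claim of equal preservation, but the student is asking only whether amplifiable RNA remains.

Genomic DNA can travel on the paper too. To give the same result it would have to amplify within 20 minutes, which properly designed intron-spanning primers make unlikely unless they also match a processed pseudogene. A sequence check and an RNase-treated sample would cover that. Simply omitting reverse transcriptase is less decisive, because Bst polymerases can copy some RNA themselves.

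Acid from saliva or RNAlater could also reach the weakly buffered mix, and water blanks would not reveal this. However, a small piece of paper retains only microlitres, and two generous washes should dilute soluble material by roughly a thousandfold or more. That makes carryover an unlikely explanation for uniform positives. Enough acid to mimic amplification would generally change the colour on contact, so reactions that start pink and turn yellow during heating are reassuring.

The student may conclude that saliva from all twelve donors still yielded amplifiable RAB7A RNA after overnight refrigeration, using this method. The result does not show that the amount or integrity of the RNA was unchanged, or that rare transcripts or viral RNA near the detection limit would remain detectable. Measuring how much was lost would require a dilution series or RT-qPCR on the paired portions.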